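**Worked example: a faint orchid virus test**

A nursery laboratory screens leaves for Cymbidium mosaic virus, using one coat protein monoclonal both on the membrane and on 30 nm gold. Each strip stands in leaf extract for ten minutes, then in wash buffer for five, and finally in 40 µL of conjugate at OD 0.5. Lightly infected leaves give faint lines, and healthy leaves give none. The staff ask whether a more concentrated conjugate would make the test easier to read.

Increasing the concentration is a reasonable remedy here. Sharing a monoclonal between gold and membrane becomes a concern when the conjugate meets the antigen before capture. Excess detector may then occupy the epitopes that the line requires, even on a virus with many copies of them. The evidence for this is limited and differs among laboratories, so assays of that kind need their own check of higher and lower antibody loadings and gold doses.

In the nursery's procedure, the virus is already held on the line, and unbound material has been washed away, before any gold arrives. The detector has no opportunity to prevent capture. An ordinary concentration series is therefore sufficient.

Prepare the existing conjugate at OD 0.5, 1, 2, 4 and 6, keeping the 40 µL volume and all timings unchanged. Test each level on duplicate strips with lightly infected and healthy leaf extracts. Expect the signal to rise toward a plateau, with background eventually setting the limit. Adopt the lowest concentration that gives nearly full intensity and leaves healthy samples clear.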